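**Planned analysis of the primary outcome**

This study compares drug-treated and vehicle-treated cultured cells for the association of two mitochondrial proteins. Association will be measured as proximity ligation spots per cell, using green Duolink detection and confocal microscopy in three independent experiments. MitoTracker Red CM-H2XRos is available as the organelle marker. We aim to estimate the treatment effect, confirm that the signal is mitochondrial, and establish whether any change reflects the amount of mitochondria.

Spots will be counted only on coverslips that receive no MitoTracker. Loading this dye before fixation can lower counts, possibly unequally between groups, since uptake depends on membrane potential. Parallel coverslips, stained and processed alongside, will show localization in single planes and provide mitochondrial volume, with immunofluorescence replacing that measurement if potential differs. We will report dye-free spots per nucleus and, if content changes, spots relative to mean content. Evidence on the loss is limited, so we will apply no correction factor. Imaging both sets identically will let us check its size.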